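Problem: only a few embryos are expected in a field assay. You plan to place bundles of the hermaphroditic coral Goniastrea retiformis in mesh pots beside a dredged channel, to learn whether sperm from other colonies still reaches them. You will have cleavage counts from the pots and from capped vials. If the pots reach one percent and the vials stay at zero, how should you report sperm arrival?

Remedy: genotype the larvae, their mothers and nearby gravid colonies before claiming that any sperm arrived. In sparsely spawning Platygyra daedalea, bundles in mesh can self-fertilise although sealed controls stay blank. This is not established for Goniastrea, but similar selfing could supply your entire one percent.

Keep mothers separate and count at three and six hours. Isolate embryos near the four-cell stage, late ones too, and rear them for 36 hours or more. Use about 650 filtered SNPs in CERVUS (95% confidence) and COLONY, permitting selfing and listing the mother as a possible father. Outcrossing equals total fertilisation times the share of genotyped larvae sired by another colony.

Is this sure to work? It reveals selfing in the larvae you sequence, whatever made the vials miss it. It does not guarantee an exact rate, because embryos that die or fail sequencing go unclassified. State how many larvae and mothers contributed.

If you get no usable genotypes, report total fertilisation as a ceiling on outcrossing, and say that all of it could be selfing.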